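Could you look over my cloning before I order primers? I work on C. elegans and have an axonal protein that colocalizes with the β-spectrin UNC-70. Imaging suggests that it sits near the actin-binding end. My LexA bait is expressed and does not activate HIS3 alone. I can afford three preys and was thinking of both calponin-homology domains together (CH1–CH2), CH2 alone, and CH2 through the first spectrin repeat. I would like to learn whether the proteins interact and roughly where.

I would change the panel so that one prey begins inside CH2. All three of yours contain the first helix of that domain, which can suppress partner binding in mammalian β-spectrins. You could get three negatives for one reason, and dropping CH1 alone may barely help.

Begin by aligning UNC-70 with mouse βII-spectrin and marking the helices on a predicted structure. Make your first prey the equivalent of mouse 185–411. It lacks CH1 and the first CH2 helix but retains the remaining CH2, linker and first repeat, so a site crossing those junctions survives. Make the second the equivalent of 169–411, restoring the helix. That pair tests inhibition and also covers a partner that needs intact CH2. For the third, use the whole region from the N terminus, since your imaging cannot exclude CH1 binding. If you can exclude it otherwise, choose a short junction fragment corresponding to 231–349.

Plate equal cell numbers, with empty-vector controls, on 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole. Plain histidine dropout plates can conceal large differences. Read the highest tolerated dose as a ranking only, and confirm that poorly growing preys are expressed.

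If the helix deletion wins, make sure you have not just created a sticky protein. Try point mutants of your bait and the corresponding truncation of the paralogue SMA-1.

Should a random-fragment library become available, let it refine the boundaries. The latest start and earliest end among positives enclose the shared region, though that piece may be insufficient alone. An outer limit that many positives never cross hints at an inhibitor, which matched clones can distinguish from library bias.

I am extrapolating from mammals, and masking is an inference, so your matched pair is the real test. Even a strong yeast interaction may fail in pull-downs, and its role in axons needs separate experiments.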